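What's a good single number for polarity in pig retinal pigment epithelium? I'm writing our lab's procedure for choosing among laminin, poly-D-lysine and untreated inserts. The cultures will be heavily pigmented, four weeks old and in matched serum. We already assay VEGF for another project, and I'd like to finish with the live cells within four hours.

Start from the geometry: your groups differ by a film on one side of the cells. Any score based on released molecules risks mixing up what the cells send with what that film lets through, particularly over a short wait.

That makes your convenient VEGF assay a poor judge. At four hours, coated cultures can show no basal preference, or an apical one, despite being polarized. Capture by the coating is only a proposed cause, but the practical risk is writing untreated inserts into your procedure undeservedly.

Use the basolateral:apical ratio of the membrane protein BEST1, taking each side's summed fluorescence divided by its signal area. Image stained 10 µm frozen cross-sections at about 63×. Confocal side views will do only if you verify that they resolve both surfaces through your pigment. Rank by the mean across donors, and list VEGF as supplementary.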